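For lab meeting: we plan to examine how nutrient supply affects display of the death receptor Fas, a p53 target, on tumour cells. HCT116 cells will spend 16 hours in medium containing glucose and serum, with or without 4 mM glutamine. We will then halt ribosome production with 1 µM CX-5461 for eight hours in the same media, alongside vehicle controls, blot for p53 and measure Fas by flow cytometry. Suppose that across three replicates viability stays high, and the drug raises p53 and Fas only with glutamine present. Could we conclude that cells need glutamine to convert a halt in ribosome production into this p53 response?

To say that glutamine is needed to convert a halt into a p53 response, we need the drug to impose the same halt in both media, with only the response differing. High viability rules out simple cell loss, and the vehicle controls account for baseline shifts in p53 and Fas. Since p53 itself fails to rise, a defect confined to Fas trafficking cannot explain the result either.

Now we consider the cells at the moment the drug arrives. They have spent 16 hours without a major nitrogen source for nucleotide synthesis and an important input to growth signalling. Even with glucose and serum, rRNA synthesis may already be very low. The p53 response depends on newly made RPL5, RPL11 and 5S rRNA being diverted from ribosome assembly to inhibit MDM2. If little assembly is under way, the drug has little to interrupt. We would get exactly the proposed result with the sensing machinery intact, and none of our readouts would tell us so.

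We also cannot assume that the response in fed cells comes from ribosome production. CX-5461 poisons topoisomerase II and causes replication-associated DNA damage, which is a real possibility at 1 µM. Starved cells that have stopped replicating could escape some of that damage. Reduced translation could also blunt p53 accumulation after any stimulus.

So we could conclude that glutamine withdrawal prevents CX-5461 from raising p53 and Fas, but the stronger claim runs a serious risk of mistaking a missing stimulus for a failed response. Before pursuing it, we should measure nascent rRNA synthesis in all four conditions, to see whether starved cells have anything left to halt, and add nutlin in both media, to see whether they can accumulate p53 at all. Even if both checks pass, our conclusion would remain specific to this drug.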